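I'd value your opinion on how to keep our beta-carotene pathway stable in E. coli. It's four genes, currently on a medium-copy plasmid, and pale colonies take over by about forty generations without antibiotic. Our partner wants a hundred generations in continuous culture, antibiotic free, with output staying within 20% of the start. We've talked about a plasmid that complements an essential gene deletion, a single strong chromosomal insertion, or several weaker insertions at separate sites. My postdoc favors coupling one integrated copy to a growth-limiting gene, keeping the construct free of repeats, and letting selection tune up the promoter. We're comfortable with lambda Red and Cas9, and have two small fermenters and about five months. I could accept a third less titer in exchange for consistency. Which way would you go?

I'd go with your postdoc's single, repeat-free insertion, but use a moderate, fixed promoter. Selection will favor less carotenoid, and coupling to a growth-limiting gene only protects transcription, so a broken crt gene still wins. Even without repeats, selecting for higher expression can yield unstable amplifications of that gene, with or without the pathway, instead of a better promoter. Lower burden is your best protection, and I'd spend your spare third of titer there.

Complementation retains the plasmid without keeping the pathway intact, while a strong insertion rewards escape. Several weaker insertions are the fallback if titer is too low, ideally in a recA deletion strain.

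Build three or four promoter strengths in six weeks, then passage replicates for a hundred generations (ten daily 1:1000 transfers), tracking titer and pale colonies. If you do evolve a promoter, sequence it and check the selected gene's own copy number by qPCR against a distant locus. Run the best two in the fermenters, about a month at a dilution rate of 0.1 per hour, leaving time to repeat.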